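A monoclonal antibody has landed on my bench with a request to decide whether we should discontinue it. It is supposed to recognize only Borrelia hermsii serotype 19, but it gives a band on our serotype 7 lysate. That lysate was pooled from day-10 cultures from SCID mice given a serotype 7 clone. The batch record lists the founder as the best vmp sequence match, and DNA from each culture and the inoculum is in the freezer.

Before blaming the antibody, I need to know whether the lysate contains serotype 19. SCID mice leave the founder uncleared but do not stop switching, so cultures that late are usually mixed, whatever the best match says. I will reread the traces for overlapping peaks and deep sequence the expression-locus amplicons alongside the inoculum.

Then I will repeat the blot with recombinant Vmp or a typed, earlier harvest. Day 3 might do, though its limited support comes from mice with intact immunity, so I must verify it. My verdict waits for that blot.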